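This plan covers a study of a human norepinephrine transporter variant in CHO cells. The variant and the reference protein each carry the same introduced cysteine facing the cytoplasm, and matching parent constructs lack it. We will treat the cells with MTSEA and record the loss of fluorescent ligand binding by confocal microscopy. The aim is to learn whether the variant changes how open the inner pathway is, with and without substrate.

The main decision is the digitonin dose, which will be fixed before any comparison. Observed inhibition is the proportion of protein modified multiplied by the effect of modifying it. MTSEA may barely reach an inner cysteine even at millimolar concentrations, so weak inhibition could be mistaken for a closed pathway or a harmless modification.

1. The outcome will be binding, since permeabilized cells cannot sustain uptake. We will image 10 μM ASP+ at the plasma membrane, exclude the cell interior, and subtract the signal remaining with a saturating concentration of desipramine.

2. Cells will receive 0, 10, 15, 25, 35 or 50 μg/mL digitonin, each with an MTSEA series from 1 μM to 5 mM for five minutes, followed by washing. Every curve will be normalized to its own detergent-only control. We will not substitute the bulkier MTSET, which may fail even in permeabilized cells.

3. The working dose will be the lowest that gives maximal inhibition in both constructs while preserving binding. Detergent alone should nearly abolish APP+ accumulation and leave a distinct ASP+ outline. Guidance on dose rests on one position in another transporter and cell line, so our own curves will decide. Incomplete inhibition will be considered a property of the protein only if it plateaus with both digitonin and MTSEA. If binding fails first, we will report the effect as unresolved.

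4. Both parent constructs will be tested at the working dose. Some background inhibition is acceptable if its rate is negligible beside that of the introduced cysteine.

5. Rate constants will be calculated as k = ln(2)/(t × IC50), where t is 300 seconds and IC50 is molar.

6. Substrate will be present only during modification, and all samples will be washed into the same assay buffer. A higher k in the variant will be read as suggesting a more open inner pathway. We will not infer substrate contact from lost binding.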